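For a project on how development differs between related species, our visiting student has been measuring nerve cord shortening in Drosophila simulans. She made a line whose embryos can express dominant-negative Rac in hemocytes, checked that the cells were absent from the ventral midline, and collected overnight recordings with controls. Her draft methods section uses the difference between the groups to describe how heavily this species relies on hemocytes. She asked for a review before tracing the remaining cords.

Her question calls for eliminating the hemocytes. In D. melanogaster, dominant-negative Rac holds them in the head without stopping their collagen IV output. Those embryos fare worse than ones with no hemocytes, showing a protruding gut, a distorted cord and a deeper failure to condense. If D. simulans behaves similarly, she would be reporting added injury as reliance.

I suggest using her hemocyte regulatory element to drive a death gene early, through a two-component cross. She must show that killing works by staining entire embryos, heads included, before condensation begins and again later. She can then follow cord length every few minutes, using controls to establish this species' timing. For each group, she should divide length lost by initial length. One minus the depleted-to-control ratio gives the reliance on all hemocyte functions together. Embryos with gut or cord damage should be counted and analyzed apart.

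The melanogaster observations are few, and their extension to her species is an assumption. She can test it by staining her Rac embryos for anterior collagen IV and comparing their shortening with that of the ablated group.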